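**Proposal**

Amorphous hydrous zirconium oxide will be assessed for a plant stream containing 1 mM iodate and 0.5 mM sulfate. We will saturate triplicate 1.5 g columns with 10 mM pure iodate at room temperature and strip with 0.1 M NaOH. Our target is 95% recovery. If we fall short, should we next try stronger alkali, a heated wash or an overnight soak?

**Review**

All three fallbacks alter the release step, while the loading step remains unlike service. A surface flooded with one solute may bind it in ways that a weaker mixture discourages, so a test can create its own problem. Ours will probably return only 80–88%, sending us after a remedy the plant may never require.

The iodate this oxide withholds from alkali depends on the feed, and is no fixed percentage or quantity per gram. It largely vanishes with more dilute, sulfate-bearing water, probably in part through competition for the irreversible sites.

Change the loading first. Feed fresh columns the plant stream until the outlet settles at the inlet concentration, rinse briefly, and keep the 0.1 M NaOH strip. Expect lower capacity but nearly complete release. Judge the target over several cycles, rinsing and reconditioning with 0.1 M HCl, and report the first separately.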